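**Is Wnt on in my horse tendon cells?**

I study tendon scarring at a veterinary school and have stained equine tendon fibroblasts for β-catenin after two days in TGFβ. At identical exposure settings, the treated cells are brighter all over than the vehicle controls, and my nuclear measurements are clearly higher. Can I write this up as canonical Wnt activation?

"Brighter all over" is the clue. TGFβ can boost fibroblast β-catenin, nuclear and "active" forms included, without triggering Wnt transcription. For each cell, subtract the respective secondary-only backgrounds from the nuclear and cytoplasmic means, then divide nuclear by cytoplasmic. Compare with vehicle within each experiment. A true activator, such as APC knockdown, should push this ratio up, whereas general accumulation leaves it level or a little lower. Reports from different labs conflict, and horse cells may behave differently, so check AXIN2 expression before making the claim.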